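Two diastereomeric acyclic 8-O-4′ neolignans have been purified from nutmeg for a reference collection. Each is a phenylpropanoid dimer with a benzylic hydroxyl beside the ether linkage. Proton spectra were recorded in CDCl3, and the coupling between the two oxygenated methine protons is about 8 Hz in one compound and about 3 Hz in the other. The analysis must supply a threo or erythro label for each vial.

Assign threo to the compound with the 8 Hz coupling and erythro to the one with 3 Hz. The standard ranges of 7–9 Hz and 3–4 Hz apply directly. They become misleading for acyclic 8-O-4′ stilbene dimers in DMSO-d6, where both isomers converge near 6 Hz and carbon shifts must be compared instead. These samples are ordinary neolignans in chloroform, the conditions for which the rule was developed, and their couplings are well separated. No additional spectra are needed. Record the solvent and coupling with each label, and report the configurations as relative.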